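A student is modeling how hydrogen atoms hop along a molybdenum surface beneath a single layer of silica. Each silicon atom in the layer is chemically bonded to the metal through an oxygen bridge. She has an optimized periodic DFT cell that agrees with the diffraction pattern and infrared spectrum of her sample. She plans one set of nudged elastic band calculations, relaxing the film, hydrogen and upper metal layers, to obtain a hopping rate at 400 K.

Begin with what a computed barrier represents. It is the energy of a saddle point minus that of the preceding minimum, and both depend on where the film atoms sit above the adsorbate.

If a film is weakly bound, sliding costs little. An optimizer can then move the whole sheet to suit each state, although the real sheet may be anchored far away. When its registry is unknown, one needs two series, one fully relaxed and one with the film fixed laterally but free vertically.

Here, however, oxygen bridges bond the layer to the molybdenum. Moving it to another registry would mean breaking bonds in every cell, and the calculation already contains that cost. Relaxation therefore describes local flexing around an established position, and a laterally pinned series is unnecessary.

The student should proceed as planned. She optimizes both endpoints, converges the band, and confirms that the saddle has one imaginary frequency. Vibrational corrections give the free energy barrier ΔG‡, and the hopping constant follows from k = (k_BT/h) exp(−ΔG‡/k_BT) at 400 K.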